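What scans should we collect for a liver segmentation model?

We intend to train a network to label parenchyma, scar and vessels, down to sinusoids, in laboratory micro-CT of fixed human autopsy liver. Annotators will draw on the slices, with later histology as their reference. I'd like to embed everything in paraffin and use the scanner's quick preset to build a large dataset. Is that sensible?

Your annotators can't label what they can't see, and unoptimized paraffin scans of liver miss sinusoids. Settle the preparation before embedding everything.

Experience is mixed across labs, so run your own trial with a thin wax core, an acquisition of hours to days, drift correction and phase retrieval. Have someone annotate it, then check the labels against a stained section.

Should that fail, freeze-dry an adjacent fixed 3 mm piece. Acidify it for 24 hours (9.5 mL of 4% formaldehyde, 0.5 mL of glacial acetic acid), wash, and dehydrate in 30-minute changes of 50, 60, 70, 80, 90, 96 and 100% ethanol. Plunge it into liquid nitrogen and lyophilize for 24 hours. Image it dry, using 3.3 µm pixels for architecture or 0.7 µm for cells, before rehydrating and embedding.

This reveals sinusoids without stain and still gives good histology, although the contrast gain hasn't been quantified. Volume falls to around 30%, a figure from just a few pieces, so log your own.

Train on paraffin if its labels hold up. Otherwise, use dried tissue, provided labeling improves and shrunken geometry suits your model's purpose.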